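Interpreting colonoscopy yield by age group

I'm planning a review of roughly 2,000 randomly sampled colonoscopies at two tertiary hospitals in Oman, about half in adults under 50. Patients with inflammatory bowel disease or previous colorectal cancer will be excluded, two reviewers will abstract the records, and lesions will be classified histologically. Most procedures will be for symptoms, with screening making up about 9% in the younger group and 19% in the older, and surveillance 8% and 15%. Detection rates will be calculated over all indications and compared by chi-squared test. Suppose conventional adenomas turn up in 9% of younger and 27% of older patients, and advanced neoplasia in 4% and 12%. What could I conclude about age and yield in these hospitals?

Adenoma detection rate was developed for screening colonoscopies in people over 50, so it assumes broadly comparable, asymptomatic patients. Mine are mostly symptomatic tertiary referrals. That limits comparison with screening benchmarks or population prevalence, but still lets me measure these hospitals' yield.

Could pooling indications create the age gap? Screening plus surveillance makes up 17% of younger and 34% of older patients. Even if those procedures yielded a generous 20 percentage points more adenomas, the shift would explain only about 3 points of the 18-point gap. And since no indication is more than about 2.1 times as common in the older group, this mix alone cannot produce a threefold difference in either outcome.

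Chi-squared needs adequate counts, and I have roughly 90 versus 270 patients with adenomas and 40 versus 120 with advanced neoplasia, both giving p well below 0.001.

I can conclude that, among patients undergoing colonoscopy at these hospitals, those aged 50 or over have about three times the yield of both adenomas and advanced neoplasia. Stratifying by indication should leave most of that difference intact. The younger group's 4% advanced yield is still clinically meaningful, though it describes referred patients rather than young Omanis generally.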